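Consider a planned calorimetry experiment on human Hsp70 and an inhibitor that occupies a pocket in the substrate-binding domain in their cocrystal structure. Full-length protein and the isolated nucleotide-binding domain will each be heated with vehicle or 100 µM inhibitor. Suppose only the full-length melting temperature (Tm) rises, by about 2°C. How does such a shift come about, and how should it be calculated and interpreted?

A ligand that binds only the folded state adds RT ln(1 + L/Kd) to the free energy of unfolding, where R is the gas constant, L is the free ligand concentration and Kd is the dissociation constant near the melt.

Near the ligand-free midpoint T₀, in kelvin, that free energy falls by about ΔH/T₀ per degree, where ΔH is the unfolding enthalpy. For a small shift in a two-state transition, balancing the two gives:

ΔTm ≈ (RT₀²/ΔH) ln(1 + L/Kd).

Removing the only site removes the binding term, so the shift vanishes.

Trouble comes from running this argument backward to locate an unknown site, because a detergent can also give Hsp70 a 1–2°C rise that vanishes on truncation. That result varies between labs, so anyone mapping a new site should check a concentration-matched detergent on each construct.

Here the cocrystal structure already supplies the location, and the argument runs forward. Melt in triplicate, calculate ΔTm = Tm(inhibitor) − Tm(vehicle) for each construct, and report the rise as stabilization consistent with the known pocket.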